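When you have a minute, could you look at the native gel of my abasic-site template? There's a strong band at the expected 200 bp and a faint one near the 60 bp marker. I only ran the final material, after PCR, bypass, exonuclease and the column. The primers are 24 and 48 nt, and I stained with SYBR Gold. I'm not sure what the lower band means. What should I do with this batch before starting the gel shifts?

My best bet is a primer dimer. Your primers total 72 nt, so a short overlap would give about that size, and a duplex would survive a single-strand exonuclease and could be retained on the column. It could have formed during PCR or later, particularly if you added exonuclease straight to a Dpo4 bypass reaction. Dpo4 stays active at 37 °C, where leftover primers pair more easily, and can extend them before they are digested. The other good candidate is leftover 48 nt primer, since single strands run unpredictably against duplex markers on native gels and SYBR Gold detects them well.

To tell them apart, run the batch on a 10% native gel beside each primer alone and an aliquot freshly treated with Exo I. If the band matches the primer or disappears on digestion, repeat the exonuclease step and cleanup. If it persists and matches neither primer, treat it as a dimer. Add any saved intermediates to see when it appeared.

I would clean up the batch before doing quantitative shifts. At equal intensity, a 60 bp band contains roughly three times as many molecules as a 200 bp band, and it may carry your label or abasic site and compete for protein. SPRI beads at about 1.5 volumes should keep the 200 bp product and remove most of either contaminant. Wash twice with 80% ethanol, elute in 10 mM Tris at pH 8, and keep the supernatant until you have checked recovery.

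If the band remains, or you have no beads, cut the product from a native gel under blue light and soak it out overnight. Avoid heat and alkali if the site is a natural abasic site, which breaks much more readily than the tetrahydrofuran analogue. Requantify afterwards, and include a DNA-only lane in every shift. A quick pilot with the current material is fine meanwhile.

Next time, save a few microlitres after each step. If the band is present after PCR, lower the primer concentration or raise the annealing temperature. If it appears during digestion, column purify straight after bypass to remove the polymerase and dNTPs, then digest in fresh buffer containing magnesium. Brief heating is no substitute, because Dpo4 is thermostable.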